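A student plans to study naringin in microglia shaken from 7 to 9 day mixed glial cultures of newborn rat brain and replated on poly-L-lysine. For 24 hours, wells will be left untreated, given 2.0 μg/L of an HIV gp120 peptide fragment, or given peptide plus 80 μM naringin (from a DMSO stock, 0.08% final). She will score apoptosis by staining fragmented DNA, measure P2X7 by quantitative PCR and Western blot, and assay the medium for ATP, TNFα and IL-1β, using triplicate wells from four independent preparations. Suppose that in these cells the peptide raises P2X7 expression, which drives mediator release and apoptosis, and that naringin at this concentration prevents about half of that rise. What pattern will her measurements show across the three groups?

Let's trace the signal from the peptide to the numbers. The peptide raises P2X7 mRNA, which becomes receptor protein, and receptor activity drives mediator release and apoptosis. Naringin removes about half of the added expression, so we expect less of everything downstream, unless something along the way distorts it.

First, DMSO enters with the naringin and reaches only that group. To mimic or cancel the protection, it would have to shift the response by about half of the peptide's effect. At 0.08% for 24 hours, it is within the range microglia generally tolerate, and marked anti-inflammatory or toxic effects usually need considerably more. Matching DMSO across wells is sensible, but we wouldn't expect it to change the order.

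Next we follow the released material. TNFα and IL-1β accumulate in the medium, although some IL-1β stays inside as precursor. ATP is quickly hydrolysed by microglial surface enzymes, so its reading reflects recent release minus breakdown. That loss occurs in all groups, and with receptor expression still raised, it should lower the values without reordering them.

Finally, some apoptotic cells will detach and be washed away before staining or lysis. That would trim the peptide group's score most, but erasing the difference would require losing most of its excess dying cells, which is unlikely on poly-L-lysine with gentle handling. Normalizing the PCR and blot to reference signals accounts for modest cell loss.

So she should see the lowest values in untreated wells, the highest with peptide alone, and intermediate values with peptide plus naringin, for P2X7 mRNA and protein, ATP, TNFα, IL-1β and the fraction of cells with fragmented DNA. P2X7 should fall about halfway back, so an illustrative rise from 1 to 2 would become about 1.5. The downstream measures needn't fall by exactly half, but they should show partial protection and remain above the untreated baseline.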